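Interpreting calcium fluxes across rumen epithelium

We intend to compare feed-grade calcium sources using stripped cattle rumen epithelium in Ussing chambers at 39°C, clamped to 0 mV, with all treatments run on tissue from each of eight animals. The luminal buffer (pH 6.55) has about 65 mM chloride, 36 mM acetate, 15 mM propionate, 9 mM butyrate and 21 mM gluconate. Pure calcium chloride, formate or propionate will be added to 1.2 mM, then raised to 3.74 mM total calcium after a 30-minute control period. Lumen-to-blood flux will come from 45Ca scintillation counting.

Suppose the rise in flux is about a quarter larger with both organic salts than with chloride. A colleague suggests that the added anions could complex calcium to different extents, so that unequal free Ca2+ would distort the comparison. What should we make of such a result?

The colleague's suggestion depends on how much binding capacity the salts add to what is already present. At 3.74 mM calcium, each salt contributes at most about 7.5 mM anion. Every chamber already contains 60 mM short-chain fatty acids and 21 mM gluconate, which binds calcium more strongly than they do.

Formate and propionate are weak ligands, with association constants of roughly 3 to 5 per molar at this ionic strength. Taking roughly 15 per molar for gluconate, the shared buffer gives a ratio of bound to free calcium of around 0.5 to 0.6. Another 7.5 mM of formate or propionate raises that ratio by about 0.03, lowering free Ca2+ by roughly 2% relative to chloride. That is far smaller than a 25% difference. It also runs the wrong way, since less free Ca2+ should slightly reduce flux with the organic salts.

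The comparison is otherwise well matched. Each animal supplies tissue for all treatments, the calcium step is the same, and the voltage clamp removes the transepithelial electrical gradient.

Provided the difference holds in a paired analysis across the eight animals, take it at face value. Under these conditions, calcium formate and propionate produce a rise in lumen-to-blood calcium flux about a quarter larger than calcium chloride does, and unequal free Ca2+ does not explain it.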